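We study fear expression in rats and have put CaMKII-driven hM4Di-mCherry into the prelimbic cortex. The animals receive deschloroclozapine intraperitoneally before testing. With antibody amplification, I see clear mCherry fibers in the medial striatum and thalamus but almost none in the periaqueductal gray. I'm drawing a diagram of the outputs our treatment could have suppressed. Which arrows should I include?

Base the arrows on unfused mCherry. Your stain locates the receptor, and axons with undetectable amounts can still lose output when a systemic ligand inhibits their cell bodies.

Use reporter-only rats matched for serotype, promoter, titer, volume, coordinates and expression time. Confirm similar cortical cell-body labeling, then stain and image matched target sections identically. Mark every region reached as potentially affected, including the periaqueductal gray if labeled. Evidence for this mismatch is qualitative and comes from dopamine neurons, so your construct needs its own check. Until then, caption the diagram as receptor distribution.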